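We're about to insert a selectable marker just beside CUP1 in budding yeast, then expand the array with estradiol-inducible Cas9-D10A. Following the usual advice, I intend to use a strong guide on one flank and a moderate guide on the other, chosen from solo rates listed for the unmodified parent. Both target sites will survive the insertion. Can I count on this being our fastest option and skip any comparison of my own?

No, give it a three-day comparison in the marked strain. Your choice is the right starting point for unmodified CUP1 flanks, where a strong guide and a moderate partner can expand the array two to three times as fast as two strong guides. But solo strength can change when the locus is engineered, and with an engineered CUP1 flank, two guides that are strong elsewhere can make an exceptionally fast pair. Also, partners differ in sequence and nick position as well as strength, so picking one from the right range of rates doesn't ensure a good pair.

Here is what I would do.

1. Complete and verify the marker insertion. Use that strain for everything below.
2. Measure your candidate guides individually there, and rank them again by copies added per generation.
3. Pair the best guide with the strongest guide on the opposite flank and with one or two weaker ones. Make sure your intended pair is included. A guide that does next to nothing alone is still a reasonable candidate, because such a partner can roughly double a strong guide's effect.
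4. If a colleague has a pair that already works, include it with its exact sequences and positions before trying variations.
5. Grow the pairs alongside each of their single guides and a non-targeting control. Save starting samples, then induce triplicate cultures with 10 nM β-estradiol for three days.
6. Count generations by summing log2(final density ÷ starting density) over all passages.
7. Measure CUP1 by qPCR, and divide the increase in copies by the generations. Use that absolute rate to compare pairs, since a combination can outperform the sum of its parts and remain slow.

If a weaker partner gives the greater rate, go ahead with it. If the two strongest guides do as well or better in the marked strain, use those for the expansion.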